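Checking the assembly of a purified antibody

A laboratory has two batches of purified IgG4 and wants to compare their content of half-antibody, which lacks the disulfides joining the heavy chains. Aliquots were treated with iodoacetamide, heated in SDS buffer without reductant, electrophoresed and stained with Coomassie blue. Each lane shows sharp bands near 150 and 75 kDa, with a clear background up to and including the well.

Before measuring bands, consider whether protein has failed to reach them. The membrane fragment p75-CTF, for example, can smear and lose monomer without reductant, probably by aggregating. For that fragment, 1% β-mercaptoethanol in place of the usual 5% clears the smear while preserving its transmembrane Cys257-linked dimer.

These antibody lanes show neither smearing nor trapped material, so the ordinary nonreducing preparation is appropriate. Adding even 1% could break the accessible hinge disulfides and create fragments. Subtract background, divide the half-antibody signal by the sum of both bands, and compare the batches.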